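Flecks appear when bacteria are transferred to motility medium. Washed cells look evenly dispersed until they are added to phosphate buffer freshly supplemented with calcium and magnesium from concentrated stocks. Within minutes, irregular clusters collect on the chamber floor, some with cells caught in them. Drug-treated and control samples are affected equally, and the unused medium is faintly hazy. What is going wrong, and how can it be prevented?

The flecks are most likely calcium phosphate, possibly with some magnesium phosphate. Haze in the unused medium points to a precipitate, which then settles and traps cells regardless of drug treatment.

To confirm, put cell-free medium in a chamber and look for the same flecks. Then add a little dilute acid, or EDTA in excess of the calcium and magnesium, to an aliquot. Mineral haze should clear within minutes.

Discard this batch and change the recipe:

- Leave out the calcium unless your organism needs it. E. coli swims well in 10 mM potassium phosphate and 0.1 mM EDTA at pH 7.0, with 10 mM lactate or glucose for energy.
- If you need both ions, omit the EDTA and start with about 1 mM magnesium and no more than 0.1 mM calcium. Add them last, slowly and with stirring, to fully diluted buffer at room temperature.
- Check that the pH is near 7.0 and sterilize the stocks separately, because alkalinity and heat both promote precipitation.
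- For millimolar calcium, replace the phosphate with 10 mM HEPES or MOPS.

Filtering the hazy batch would leave you with unknown ion concentrations. Let the new one stand for an hour at assay temperature and check that it stays clear before adding cells.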